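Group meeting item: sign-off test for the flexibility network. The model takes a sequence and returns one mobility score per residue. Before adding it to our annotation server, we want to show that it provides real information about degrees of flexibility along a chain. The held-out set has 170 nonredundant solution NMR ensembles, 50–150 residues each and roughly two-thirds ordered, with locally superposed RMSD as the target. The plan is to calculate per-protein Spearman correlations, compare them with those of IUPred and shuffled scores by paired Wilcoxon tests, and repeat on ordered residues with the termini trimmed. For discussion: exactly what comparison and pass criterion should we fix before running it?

What could pass this test without knowing degrees of flexibility? A model that only recognises floppy tails would beat shuffled scores. The trimmed, ordered analysis largely removes that shortcut. Is the sample too small? No, 170 nonredundant proteins should be ample for a paired test.

What sets the target within the ordered part? Each residue's local RMSD depends on the neighbours used in the fit. In a helix, those neighbours hold one another in place and supply many short-range restraints. Loops usually have fewer restraints and spread more. Local superposition removes distant hinge effects, but it leaves this pattern. I therefore expect the target to track secondary structure strongly.

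Would IUPred control for that? Probably not. It gives a smooth disorder score and was not built to rank residues inside a fold. A network that merely labels helix, strand and loop could beat both planned controls, even after trimming. I think this is a substantial risk, though I cannot tell whether your network does so.

What would be a fair opponent? I would fit a simple baseline on the training proteins. Its inputs would be predicted secondary structure probabilities, distance from the nearest terminus and IUPred. Like the network, it needs only sequence. I would freeze it, and the definition of ordered residues, before testing.

The primary comparison should be network against this baseline on trimmed, ordered residues, using per-protein Spearman differences. Pass only if the two-sided paired Wilcoxon test gives p below 0.05 and the median gain is at least 0.05. That margin is my judgement of a useful gain. Beating only IUPred and shuffled scores should not earn sign-off. If it passes, label the output as predicted NMR ensemble variability, since that spread reflects restraint density as well as motion.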